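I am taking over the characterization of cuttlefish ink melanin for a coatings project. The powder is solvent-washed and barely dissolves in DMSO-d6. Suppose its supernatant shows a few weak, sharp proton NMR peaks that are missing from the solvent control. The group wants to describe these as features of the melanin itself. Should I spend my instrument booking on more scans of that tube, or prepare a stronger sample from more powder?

Both options could give me cleaner peaks, but neither tells me whose peaks they are. Whenever little of a solid dissolves, a minor soluble component can dominate the first extract, and more powder may simply supply more of it.

In human brain neuromelanin, some first-extract peaks can vanish on re-extraction despite earlier solvent washes. For cuttlefish ink that is a risk I have to check, and I cannot borrow the brain pigment's peak positions or washout rate.

The check is to extract one portion of powder three times. I will centrifuge, save the liquid and give the same pellet fresh DMSO-d6, holding volume and stirring time constant. All three extracts need an internal standard and identical acquisition. I will also run an ink-free blank through the same tubes and reagents and discount its peaks.

Signals that shrink relative to the others are separable, although they could still be native to the ink. Those that stay are candidates for assignment, with covalent attachment unproven. If all fade together, I will turn to diffusion spectroscopy of the first extract. The booking goes to this series, which I will extend while the ratios keep changing.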